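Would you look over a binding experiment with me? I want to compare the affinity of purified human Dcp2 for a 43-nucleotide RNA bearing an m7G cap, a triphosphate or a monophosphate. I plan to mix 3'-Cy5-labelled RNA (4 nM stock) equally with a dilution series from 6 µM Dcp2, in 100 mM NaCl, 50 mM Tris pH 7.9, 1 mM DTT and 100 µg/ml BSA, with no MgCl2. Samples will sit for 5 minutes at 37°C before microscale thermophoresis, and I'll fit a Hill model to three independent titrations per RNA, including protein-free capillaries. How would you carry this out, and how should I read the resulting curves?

Let's follow the RNA into the capillary. Equal mixing gives us 2 nM RNA and at most 3 µM Dcp2, so depletion is negligible unless binding reaches the low nanomolar range. Five minutes should be ample for equilibration. Because the signal follows Cy5, we need the capped RNA to stay capped and the label to stay attached. Dcp2 requires divalent metal, so omitting magnesium should prevent conversion to the monophosphate. Trace metal is unlikely to support much cleavage this quickly, and a cap-resolving gel of the highest-protein sample can check both capping and degradation.

Could omitting magnesium distort affinity? It could shift the absolute values by changing electrostatic screening and active-site contacts. However, much of the binding comes from basic surfaces gripping the RNA body, which is identical in all three, and 100 mM NaCl already supplies screening. Adding magnesium would cause a larger problem by turning one ligand into another. We simply label the affinities as magnesium-free.

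We also need the curves to reach a plateau. If half-saturation is around a few hundred nanomolar, 3 µM gets us close. If it is several micromolar, we need more protein or must report a lower bound.

I'd run the plan as written, with about sixteen twofold dilutions in matched buffer, low-binding tubes, and consistent temperature and timing. We check capillary scans for sticking and traces for aggregation, then use one early analysis window throughout, with protein-free capillaries anchoring each baseline. We report the Hill midpoints as apparent dissociation constants, with uncertainty across titrations. A lower midpoint means tighter binding, while amplitude doesn't measure affinity, and a slope above one could reflect several proteins on one RNA. I'd expect fairly similar midpoints, meaning that the RNA body dominates binding, which is compatible with cap specificity arising during catalysis.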